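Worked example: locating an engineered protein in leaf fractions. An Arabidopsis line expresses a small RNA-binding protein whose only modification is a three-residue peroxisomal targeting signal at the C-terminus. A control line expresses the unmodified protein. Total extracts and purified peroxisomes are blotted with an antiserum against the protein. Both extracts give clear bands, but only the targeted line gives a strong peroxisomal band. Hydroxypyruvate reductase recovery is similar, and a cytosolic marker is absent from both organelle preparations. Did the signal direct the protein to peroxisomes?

The construct carries no epitope tag. With HA-tagged carriers, the protein can be scarce in peroxisomes despite efficient delivery, so import must be judged from cargo and the fusion blot loaded more heavily. That concern does not arise for this untagged, readily detected protein, and the blot can be read in the ordinary way. The band depends on the signal, organelle recovery is matched, and cytosolic contamination is undetectable. Conclude that targeting worked, keep the usual loading, and use a standard protease protection assay if you need to distinguish internal from surface-bound protein.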